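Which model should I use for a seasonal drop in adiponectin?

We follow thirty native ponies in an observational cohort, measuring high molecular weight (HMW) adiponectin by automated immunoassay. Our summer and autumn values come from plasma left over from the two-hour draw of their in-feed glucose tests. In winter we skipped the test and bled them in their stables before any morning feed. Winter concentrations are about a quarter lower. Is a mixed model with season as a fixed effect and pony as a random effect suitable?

Best answer: That model cannot tell winter from the absence of a glucose meal. Your earlier samples were taken when the test can have raised HMW adiponectin by roughly 20–50%. Switching to resting samples could then produce your entire decline. The familiar advice that adiponectin changes little with feeding applies to the total concentration.

Look in the freezer for the summer and autumn baseline insulin tubes. Assay HMW in those, verify that every sample followed at least three hours without feed, including lush grass, and fit your model to pre-meal values only.

You can then measure the artefact directly. Within each test day, subtract each pony's baseline HMW from its two-hour HMW, use a Wilcoxon signed-rank test, and see how the typical difference compares with your winter drop.

Please don't scale the winter numbers up instead, since ponies respond very unequally and a fair minority don't rise. If no baseline plasma survives, report season as confounded with sampling conditions, and bleed before feeding at every visit next year.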